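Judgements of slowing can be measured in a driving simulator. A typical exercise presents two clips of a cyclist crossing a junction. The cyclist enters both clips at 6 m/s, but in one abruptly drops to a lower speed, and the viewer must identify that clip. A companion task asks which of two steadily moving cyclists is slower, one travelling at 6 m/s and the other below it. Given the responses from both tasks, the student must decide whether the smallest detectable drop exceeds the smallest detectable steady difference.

The size of the drop is the right measure for this exercise. Calculate (6 − v_end)/6 for each slowing trial and (6 − v_test)/6 for each steady trial, keeping all speeds in simulated metres per second. Fit a psychometric function to each task and extract thresholds at a common accuracy. Finally, estimate their ratio for each viewer and summarise it with a confidence interval.

Some similar designs do need rescoring. Had the cyclist slowed from 7 to 5 m/s against a constant 6, a drop of 2 m/s would have separated the clips by just 1 m/s at either end. A viewer comparing endings with normal precision would have appeared half as sensitive.

Because this cyclist enters at the comparison speed, no such mismatch exists. Slowing from 6 to 5 m/s is both a drop of 1 m/s and a final separation of 1 m/s. The two tasks already share a numerator and a denominator. A ratio reliably greater than 1 therefore has its usual meaning: viewers needed a larger speed difference in the slowing task.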